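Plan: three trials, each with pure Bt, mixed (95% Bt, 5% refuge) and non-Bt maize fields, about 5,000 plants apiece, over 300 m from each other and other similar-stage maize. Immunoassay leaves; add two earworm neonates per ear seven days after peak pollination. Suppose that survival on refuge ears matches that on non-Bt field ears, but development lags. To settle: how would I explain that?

The Bt trait travels in pollen to refuge silks and then into the embryo and endosperm of fertilised kernels. With 95% Bt neighbours, a substantial share of refuge kernels should produce toxin. Leaves, husks and silks remain maternal tissue, so a negative leaf immunoassay correctly identifies a refuge plant while missing the toxin in its ear. Larvae pass their most vulnerable days largely on toxin-free silk, then eat a mixture of toxic and ordinary kernels.

The same pollen could reach the control fields. However, maize pollen is heavy and mostly settles within tens of metres, and any travelling 300 m must compete with pollen from 5,000 local plants. Cross-fertilisation should be roughly below 1%, far too little to depress control survival enough to conceal an effect.

Some information is also lost at the final count. Earworms are cannibalistic, so two neonates often yield one large larva. Early toxin deaths could partly replace deaths from cannibalism, leaving similar counts. This limits any claim of zero added mortality, but does not readily explain the delay.

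The likeliest explanation is sublethal Bt exposure from cross-pollinated refuge kernels, sufficient to slow feeding and growth without measurably reducing survival to sampling. Immunoassaying individual kernels from refuge and control ears would confirm the exposure. Equal larval survival would not yet establish equal moth production, which requires following the delayed larvae through emergence.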